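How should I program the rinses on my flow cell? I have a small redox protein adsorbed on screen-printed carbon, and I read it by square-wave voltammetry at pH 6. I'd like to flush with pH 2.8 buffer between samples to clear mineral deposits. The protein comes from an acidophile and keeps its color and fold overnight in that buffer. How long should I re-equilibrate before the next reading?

Most people would run the flush and wait for the peak to come back, but it may never do so. A protein that survives acid in a tube can be irreversibly inactivated on carbon, seemingly by deforming while still attached. This rests on little direct evidence and does not affect every protein, so test your combination before programming anything.

Read your important samples first. Then try rinses at pH 5.5, 5.0 and so on, using a new coated strip each time. Record a cyclic voltammogram at pH 6 before and after, since square-wave height also depends on electron-transfer kinetics. Divide the second baseline-subtracted peak area by the first. Compare that with a strip flushed identically with pH 6 buffer.

Choose a rinse that matches this control over the number of cycles you need. If a peak collapses and stays down, replace the strip and ignore the leftover peak's potential. Don't count on salt or a retaining membrane, as neither need restore altered protein. If descaling requires harsher acid, remove the strip first. Retest whenever you change electrode material.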